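Why would a nuclear contaminant refuse to spin out of a mitochondrial preparation? If it is being detected through c-Jun, it may be no contaminant at all, since this supposedly nuclear protein also occupies mitochondria in some human cells. Further spins merely lose material, whereas blotting for histone H3 resolves the matter.

When a marker is more widely distributed than its users believe, repeating the work reproduces the mistake. Only evidence of another kind can correct it.

**Worked case**

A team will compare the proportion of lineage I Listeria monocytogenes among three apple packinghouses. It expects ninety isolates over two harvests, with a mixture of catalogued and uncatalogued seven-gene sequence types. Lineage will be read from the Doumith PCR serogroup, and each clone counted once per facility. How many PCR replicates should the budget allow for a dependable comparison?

Replication addresses detection, but this design also assumes that a marker keeps its meaning in uncatalogued organisms. ORF2819, the serogroup IIb marker, is taken to signify lineage I just as c-Jun is taken to signify nuclei. It too has a second home, in some lineage III strains. Replicates would agree perfectly while a facility containing those strains appeared richer in lineage I than it is.

Because lineage III can be common in one packinghouse and much scarcer in another, no fixed correction will serve. Keep routine PCR controls and spend the extra money on placing novel types. First look for a six-allele match to a member of an established clonal complex. Lacking one, use a neighbor-joining tree containing references from all four lineages, ideally based on core-genome allele differences. Mark unplaced isolates as unconfirmed, and calculate the facility proportions after placement.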